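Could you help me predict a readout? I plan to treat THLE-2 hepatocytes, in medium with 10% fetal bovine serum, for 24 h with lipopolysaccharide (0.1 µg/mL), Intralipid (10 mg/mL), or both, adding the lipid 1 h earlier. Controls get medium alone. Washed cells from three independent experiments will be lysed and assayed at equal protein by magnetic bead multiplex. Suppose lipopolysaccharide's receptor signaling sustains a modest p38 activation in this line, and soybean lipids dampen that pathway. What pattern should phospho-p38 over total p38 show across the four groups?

My first thought is that p38 also responds to cell stress, so I should check whether toxicity could produce the pattern. Lipopolysaccharide at 0.1 µg/mL is a mild dose for hepatocytes. Intralipid at 10 mg/mL is about 1% lipid, a substantial load, but it is mostly emulsified triglyceride rich in unsaturated fatty acids, and serum albumin buffers the fatty acids released. I would expect some fat storage with little death. To reorder the groups, injury would have to affect a sizeable share of the attached cells, which seems unlikely. Washing removes detached cells, and the phospho-to-total ratio corrects for differences in cell yield.

I also wonder whether the emulsion could sequester some lipopolysaccharide. It could, but that would push the combined group in the same direction as dampened signaling, affecting the explanation without changing the prediction.

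So I expect the highest phospho-p38 to total p38 ratio with lipopolysaccharide alone, modestly above the medium control. Intralipid alone should sit near control, or slightly below if it also dampens basal activity. The combination should fall below lipopolysaccharide alone, partly or nearly back to the control level.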